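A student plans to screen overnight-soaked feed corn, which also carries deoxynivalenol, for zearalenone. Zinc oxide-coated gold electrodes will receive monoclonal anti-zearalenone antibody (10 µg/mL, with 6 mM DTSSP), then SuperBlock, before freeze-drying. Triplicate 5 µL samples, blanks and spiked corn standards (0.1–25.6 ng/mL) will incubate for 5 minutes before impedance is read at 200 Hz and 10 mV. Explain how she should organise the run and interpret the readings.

The amounts help show what her readings can support. A 5 µL drop holds about 1.6 fmol of zearalenone at the lowest standard and 400 fmol at the highest. A similar volume of coating antibody supplies at most roughly 700 fmol of sites, with only a fraction surviving attachment and drying. The curve may therefore flatten near the top, which her standards will reveal.

Five minutes allows diffusion over roughly half a millimetre, comparable to the drop's depth. Binding may be incomplete, but should be measurable and comparable if timing is identical. Deoxynivalenol is structurally very different, so significant cross-reaction is unlikely even in considerable excess. A clean soak spiked with it alone would confirm that.

She should prepare blanks and standards in soak from zearalenone-free corn, matching the samples' corn-to-water ratio, soaking time and clarification. Have her use a fresh electrode from one batch for each replicate, randomise the order, cover the drops and stagger additions so each is read at five minutes. She can then plot percentage impedance change from the matrix blank against log concentration, letting the standards establish the direction and usable range.

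Samples within three standard deviations of the blank are not detected, those on the responsive part can be interpolated, and those at the plateau need diluting in blank soak. This should work as a screen for zearalenone in the soak. Because water extracts it incompletely, grain content requires a recovery correction, and feed acceptance decisions need confirmation by solvent extraction and a validated assay.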